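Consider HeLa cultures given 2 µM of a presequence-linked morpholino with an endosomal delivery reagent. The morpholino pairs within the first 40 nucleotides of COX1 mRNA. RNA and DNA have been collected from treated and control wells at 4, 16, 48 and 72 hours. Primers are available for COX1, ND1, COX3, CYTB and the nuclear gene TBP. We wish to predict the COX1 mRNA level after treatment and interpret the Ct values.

Begin with what sets abundance. At steady state, a transcript's level is R = gs/k, where g is genome copy number, s is production per genome and k is the decay constant. A morpholino cannot cleave RNA, but that does not guarantee that the cell holds s and k fixed. In cultured human cells, this block can lower COX1 mRNA rapidly and strongly, so predict a selective fall. Isolated mitochondria show no such fall and are a poor guide.

1. Establish the block independently of R. Label new mitochondrial proteins under emetine. COX1 synthesis should drop within three hours, although accumulated protein declines over days.

2. Recover R from Ct. Each efficient cycle doubles the product, so starting material is proportional to 2^(−Ct). Taking ΔCt = Ct(COX1) − Ct(TBP) cancels sample amount. With ΔΔCt = ΔCt(treated) − ΔCt(control), fold change is 2^(−ΔΔCt).

3. Separate shared from selective change. That fold change is the product of a factor common to mitochondrial transcripts and one specific to COX1. Recalculating against ND1, COX3 and CYTB cancels the common factor, so selective loss appears with both kinds of reference. Judge this within 48 hours, because other transcripts can dip by 72.

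4. Measure g as mitochondrial relative to nuclear DNA. It should be unchanged.

5. Separate binding from blocking. A scrambled control does neither, so add a morpholino binding about 200 nucleotides in, and verify that it spares translation. It should spare the RNA too.

6. Inhibit translation another way. Apply thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino suggests translation-dependent abundance. However, ribosome inhibitors lower, raise or fail to change COX1 mRNA in different labs, for unknown reasons, so a negative result does not establish an artifact.

Attributing the loss to a larger k would require a half-life measurement. The evidence for depletion is narrow and transcripts differ, so determine the fold change for each target in your own cells.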